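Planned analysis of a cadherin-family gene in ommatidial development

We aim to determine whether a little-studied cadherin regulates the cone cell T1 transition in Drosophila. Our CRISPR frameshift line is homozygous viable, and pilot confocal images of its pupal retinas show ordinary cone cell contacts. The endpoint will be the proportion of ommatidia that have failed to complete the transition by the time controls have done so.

Junction fate can depend on relative adhesion, so homozygotes may look normal even when the cadherin matters. We will therefore induce small, marked FLP/FRT clones of the frameshift allele and genotype every cone and primary pigment cell. Failures divided by ommatidia scored will be reported separately for mutant contact-losing, contact-gaining, and surrounding pairs, distinguishing one mutant cell from two. Pooling would dilute localized effects. Each class will be compared with neighboring wild-type ommatidia and with homozygotes. We will call the cadherin dispensable only if all classes are well sampled and normal.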